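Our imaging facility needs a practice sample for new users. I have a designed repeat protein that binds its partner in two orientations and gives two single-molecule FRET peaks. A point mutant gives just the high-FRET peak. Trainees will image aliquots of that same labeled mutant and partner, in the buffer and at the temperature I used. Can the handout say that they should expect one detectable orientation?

Yes, it can. A dye can suppress one orientation and exaggerate a mutation's effect, which matters when labeled measurements are used to predict unlabeled behavior. Your trainees will use the same labeled molecules under the same conditions, so your histogram already describes their sample.

Apply your usual molecule selection, fit the histogram, and divide each population's area by the total bound area. Put those fractions and your detection limit in the handout, along with the dyes, attachment sites, buffer and temperature. You do not need a dye-free experiment for this purpose.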